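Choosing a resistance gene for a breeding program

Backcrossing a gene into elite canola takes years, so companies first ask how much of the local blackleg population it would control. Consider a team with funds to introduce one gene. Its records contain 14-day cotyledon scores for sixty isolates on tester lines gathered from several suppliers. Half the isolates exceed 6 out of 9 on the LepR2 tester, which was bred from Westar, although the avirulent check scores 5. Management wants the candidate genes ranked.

The ranking depends on virulence frequencies, and these records confound each gene with the plant that carries it. In a background that expresses resistance poorly, avirulent isolates can score several points too high, even appearing fully susceptible. Counting every mean above 6 could thus eliminate a useful gene. The acceptable check does not remove this risk, because the inflation is large for some isolates and slight for others.

Treat the high scores as unresolved, assuming neither virulence nor avirulence, and rebuild the comparison.

1. Obtain each candidate gene singly and homozygously in the same strongly expressing background, such as Topas. This step matters most. Authenticate the seed, since lots sold under one name can differ in their genes.

2. Test all isolates on the recurrent parent, which lacks R genes. Rerun any that do not exceed about 8 within 14 days, so that sluggish infection is not credited to a gene.

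3. Derive separate cutoffs for each tester from several avirulent references and a virulent reference. A sound tester gives approximately 2–5 and above 8, respectively.

4. Assess about 32 lesions over eight seedlings on days 10 and 14. Examine individual values as well as means, since mixed reactions or late collapse suggest weak resistance. An early reading alone is no remedy, as weak testers can already show high scores.

5. Classify an isolate as virulent when the validated tester is almost as diseased as the parent, and as avirulent when the tester clearly resists while the parent succumbs.

For each gene, divide the number of virulent isolates by the number classified, and state how many remain undetermined. Rank the genes on those figures.

The score ranges are guides drawn from limited evidence, so rely on the program's own controls and do not use the ranges to adjust old records. The leading gene will still need field evaluation, which cotyledon assays cannot replace.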